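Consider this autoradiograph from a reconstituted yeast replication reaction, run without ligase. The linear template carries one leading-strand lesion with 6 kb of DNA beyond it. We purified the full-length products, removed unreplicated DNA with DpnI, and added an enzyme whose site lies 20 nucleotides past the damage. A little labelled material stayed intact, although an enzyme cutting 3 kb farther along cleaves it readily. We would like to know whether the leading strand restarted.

Such a band arises from gapped, re-primed daughters, but also from lagging-strand daughters that resist the nearby cut. Both are duplex far downstream, so distant cleavage settles nothing. Because restart gaps can exceed 85 nucleotides, stagger three different sites from about 20 to 85 and digest cumulatively. Examine the survivors in a denaturing second dimension, choosing the shortest window that removes Okazaki fragments while keeping stalled and restart strands. These distances come qualitatively from one system, so trust your strand patterns, and treat the recovered signal as a lower bound.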